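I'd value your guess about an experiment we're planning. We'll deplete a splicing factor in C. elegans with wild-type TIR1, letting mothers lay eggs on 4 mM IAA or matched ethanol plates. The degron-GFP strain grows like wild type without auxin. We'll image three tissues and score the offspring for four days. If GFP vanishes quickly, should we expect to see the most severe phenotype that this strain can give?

People often worry that the tag itself cripples the protein, but normal growth without auxin answers that.

You are, however, using the speed of a visible response to judge a treatment against an alternative you won't have tried. Treatments can rank one way on an early signal and another way on the eventual outcome.

So it is with IAA and water-soluble K-NAA. They can differ in arrest stage, in survival, or in whether larvae arrest at all, and we don't know why. Sometimes IAA is harsher and sometimes K-NAA is, with GFP loss no guide. A mild result on your plates could therefore understate the factor's importance.

I can't predict which way your strain will go, so add separate 4 mM K-NAA plates, with plain medium as their control. Run the TIR1-only parent on all four conditions, and score at least 100 synchronized offspring on each. With healthy controls, take reproducible arrest on either auxin as a requirement, even if the other yields adults.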